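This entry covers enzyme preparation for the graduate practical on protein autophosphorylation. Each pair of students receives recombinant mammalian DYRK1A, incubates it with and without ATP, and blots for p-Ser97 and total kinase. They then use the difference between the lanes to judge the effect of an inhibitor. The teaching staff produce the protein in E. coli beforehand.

1. Choose Y319E or Y319D, which mimics the activation-loop phosphorylation that Ser97 apparently needs first. Do not substitute Tyr321, because its acidic mutants aggregate.
2. Induce from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, so that p-Ser97 starts low. Cold alone leaves wild type unresponsive.
3. Purify cold without phosphatase. Stripping mature kinase is no alternative, because Ser97 reacts only during folding.
4. Before class, confirm that 100 µM ATP raises p-Ser97 over two hours at 37 °C, since students need that increase to measure inhibition.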